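A spider taxonomist would naturally write off the RNA in specimens left for years in 95% ethanol on a shelf. Yet thousands of coding sequences can be recovered. Dehydration probably protects the RNA, and broken molecules still overlap enough to be pieced together.

A splicing biochemist might similarly expect the detergent Empigen to remove every protein not bound directly to RNA. But the exon junction complex fastens around the strand and stays on, indirect members included. Each expectation overlooks a remnant sufficient for detection.

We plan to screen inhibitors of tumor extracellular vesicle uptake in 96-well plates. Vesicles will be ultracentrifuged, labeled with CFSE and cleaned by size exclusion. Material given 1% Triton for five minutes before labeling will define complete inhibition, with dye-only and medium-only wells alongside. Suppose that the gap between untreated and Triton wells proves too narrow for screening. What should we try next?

The bottom of this scale rests on a treatment presumed to eliminate the signal. As with shelved RNA and the fastened complex, enough may remain to register. Here the remnant would be anything that takes protein dye and elutes with large particles. It would raise the floor and make a working assay look insensitive, and a higher dose could simply brighten both sets of wells.

Examine the control before altering the screen. Brief Triton exposure can leave nearly the full cellular signal, although dye-only and medium-only wells remain low. Unlike the splicing case, this has no settled explanation, so find out what is left.

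Compare the two eluates by counting, fluorescence and electron microscopy. If bilayers persist, try larger detergent volumes and longer incubation. If fluorescent particles lack bilayers, suspect aggregates and try a density gradient. Neither fix is proven. Meanwhile, use dye-only wells as the floor, and dilute the untreated material to check that a substantial loss would be detectable.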